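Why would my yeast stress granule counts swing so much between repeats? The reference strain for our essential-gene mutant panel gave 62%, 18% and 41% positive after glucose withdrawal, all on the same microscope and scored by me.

My best bet is variation in the cultures or the glucose withdrawal. I'd check these in order:

- Growth state changes the response. Keep cells in log phase for at least three doublings and harvest at OD600 0.4 to 0.6, using one batch of medium.
- Residual glucose suppresses granules. Wash twice in prewarmed glucose-free medium, or filter and rinse, keeping handling time constant.
- Counts can still be rising at ten minutes and falling by 30. Time from the first wash and image freshly mounted cells within a fixed two-minute window.
- Your threshold for faint foci may drift. Score at least 200 cells blind, with identical z-stacks, display settings and a written definition of positive.

First, shuffle and rescore your existing images blind. If the numbers converge, it was scoring. Otherwise, split one culture into three separate washes and sample at 10, 20 and 30 minutes, alongside a control washed with glucose. Disagreement between washes points to handling, while agreement points to cultures or medium differing between days. Use a time near the peak from then on.

If your panel involves a 37°C shift, keep its length fixed and compare with unshifted cells, since an hour can itself suppress granules. If shifted counts are low, try ten minutes in prewarmed medium, checking that your alleles are still inactivated.

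Aim for repeats within about ten percentage points before starting the panel. If some drift remains, compare each mutant with a same-day reference given identical temperature treatment.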